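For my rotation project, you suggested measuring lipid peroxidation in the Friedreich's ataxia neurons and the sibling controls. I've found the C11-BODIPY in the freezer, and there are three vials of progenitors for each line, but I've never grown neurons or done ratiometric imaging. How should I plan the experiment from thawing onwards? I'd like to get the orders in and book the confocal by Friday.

Start with a pilot, thawing one vial per line into Matrigel-coated wells with 10 µM Y-27632 overnight. Expand, freeze backups, then follow the lab's differentiation protocol with someone experienced. Order its media and growth factors, polyornithine, laminin, glass-bottom plates, antioxidant-free B-27, RSL3 and ferrostatin-1.

Book confocal training now and live sessions roughly five to seven weeks after thawing. Remove antioxidants from all lines 48 hours beforehand, since they can mask differences. This varies between labs and models, so keep parallel wells in complete B-27 to check. Load 2 µM C11-BODIPY for 30 minutes, wash and image sequentially with 488 and 561 nm excitation, keeping power low because light oxidizes the dye.

Set up using 1 µM RSL3 for two to four hours, with and without 1 µM ferrostatin-1, practicing on spare progenitors. Then compare background-subtracted green/red ratios at identical settings, aiming for three staggered differentiations.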